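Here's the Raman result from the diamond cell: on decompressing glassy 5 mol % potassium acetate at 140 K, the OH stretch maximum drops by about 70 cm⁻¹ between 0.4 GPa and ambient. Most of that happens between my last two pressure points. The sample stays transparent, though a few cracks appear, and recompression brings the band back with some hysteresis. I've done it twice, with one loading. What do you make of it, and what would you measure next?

My best bet is a polyamorphic transition, with the water going from a high-density to a low-density glass. Elastic decompression should raise the OH frequency as hydrogen bonds lengthen, so a drop points to a more open, tetrahedral network. The hysteresis fits, as does cracking from expansion.

One alternative is crystallization of fine-grained ice I, which is plausible at 140 K, can stay transparent and can also transform under recompression. The glass might also be separating into water-rich and salt-rich regions, or simply relaxing as it softens near 140 K, which can give a similar shift. I'd measure in this order:

1. Check for ice in the decompressed state. Compare it with the same sample deliberately crystallized near 190 K and recooled to 140 K. Marked sharpening of the OH band and the lattice band near 225 cm⁻¹ supports an amorphous state beforehand, whereas little change suggests it was already ice. Do this last on each loading.
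2. Repeat with a fresh loading, taking roughly 0.03 to 0.05 GPa steps in both directions. Hold midway for 30 minutes to see how much hysteresis is kinetic. Use several rubies and a neon reference line, and watch the temperature, since a few kelvin can mimic one pressure step.
3. Fit the intermediate spectra as mixtures of the two end states. A good fit with an isosbestic point supports two-state conversion, while a sliding band suggests continuous relaxation. The maximum alone can jump when overlapping components trade intensity.
4. Follow the acetate band near 930 cm⁻¹ at several spots. A shift toward its position in a concentrated glass would suggest segregation.
5. Get X-ray diffraction. Expect the first halo to move from around 2.1 toward 1.7 Å⁻¹ without Bragg peaks. Relaxation can do that too, so look for coexisting halos midway. If you can't measure in the cell, recover the sample under liquid nitrogen.
6. Run DSC on a pressure-annealed bulk sample, then rescan it after expansion. A separate, lower glass transition in the dense state supports polyamorphism, while the same large one in both scans suggests relaxation. This test may not hold for acetate, so check it against diffraction.

If you find ice, decompress at 125 to 130 K, accepting that the transition may then need gentle warming at ambient pressure. Keep the laser power low throughout.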